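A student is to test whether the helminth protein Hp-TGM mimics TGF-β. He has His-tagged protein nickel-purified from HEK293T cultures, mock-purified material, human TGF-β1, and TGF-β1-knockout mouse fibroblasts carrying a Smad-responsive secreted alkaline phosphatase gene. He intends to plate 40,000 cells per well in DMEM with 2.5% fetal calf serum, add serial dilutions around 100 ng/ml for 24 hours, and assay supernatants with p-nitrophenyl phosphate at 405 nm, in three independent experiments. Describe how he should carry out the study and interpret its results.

I start with what could switch this reporter on. The fibroblasts cannot make TGF-β1, which keeps background low, and secreted phosphatase gives a cumulative measure of Smad signalling. Mammalian TGF-β could accompany the protein from HEK293T cultures, but mock-purified material at matching dilutions is a sensible check on that and on residual imidazole.

Could the worm protein instead activate latent TGF-β in the serum? At 2.5% serum I would estimate a few tenths of a nanogram per millilitre, enough to register if much of it were released. However, Hp-TGM would need to be an efficient activator, and it is built from complement-control-protein domains, with no protease domain to suggest such a role. The response would also be capped by that small reservoir, so a plateau comparable to saturating TGF-β1 would be hard to explain this way. I consider it unlikely, and a few wells with neutralizing antibody can check it.

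I would have him let the 40,000 cells attach, then add roughly threefold dilutions of Hp-TGM spanning about 0.1 to 300 ng/ml, with matched mock material, medium alone and TGF-β1 from about 0.01 to 30 ng/ml. After 24 hours he should assay equal supernatant volumes, read 405 nm while colour development is linear, and subtract cell-free medium blanks to remove serum phosphatase background. At a submaximal dose, he can add a pan-TGF-β antibody and, separately, an ALK5 inhibitor such as SB431542, treating TGF-β1 wells alike.

The plan is sound, and I expect a dose-dependent, saturating response to Hp-TGM with mock material near baseline. He should compare maxima and molar EC50 values, since the proteins differ in size. That result supports functional mimicry of TGF-β, especially if the inhibitor blocks both proteins while the antibody blocks only TGF-β1. Direct receptor binding would be a separate claim requiring a binding assay.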